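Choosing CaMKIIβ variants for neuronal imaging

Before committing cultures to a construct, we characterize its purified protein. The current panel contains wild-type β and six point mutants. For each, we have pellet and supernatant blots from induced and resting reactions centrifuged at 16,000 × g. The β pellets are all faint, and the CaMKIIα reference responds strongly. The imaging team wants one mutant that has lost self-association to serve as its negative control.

Even wild-type β leaves most of its clusters in a 16,000 × g supernatant, probably because they are small or loose. These blots therefore cannot identify a defective mutant, however good α looks.

1. Clear each stock at 100,000 × g for 45 min at 4 °C, so that old aggregates are not counted.
2. Induce 0.5 µM kinase for 5 min at room temperature in low-salt buffer, pH 6.4, containing 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2. Give each variant a pH 7.4 EGTA control without calcium, calmodulin or ADP, since backgrounds may differ.
3. **Centrifuge equal volumes at 100,000 × g for 30 min at 4 °C.** This recovers the missed clusters.
4. Run parallel tubes at 16,000 × g, including α. A response confined to the higher force suggests smaller or looser clusters.
5. Record pellet/(pellet + supernatant) for both conditions, and their ratio, to separate induction from background.
6. Nominate a mutant only if it repeatedly stays at a low background at high speed while wild-type β rises.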